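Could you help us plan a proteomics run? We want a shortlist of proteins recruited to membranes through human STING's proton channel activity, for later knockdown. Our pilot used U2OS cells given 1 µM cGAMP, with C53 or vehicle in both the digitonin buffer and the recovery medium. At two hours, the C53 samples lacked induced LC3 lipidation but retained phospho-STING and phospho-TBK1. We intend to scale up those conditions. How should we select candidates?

A shortlist from those conditions could credit the channel with recruiting proteins that merely need STING to travel. When present from the outset, C53 can hold STING in puncta upstream of the Golgi. Both phosphorylation marks persist there, so your pilot cannot exclude this. Not every lab finds the arrest, so look for it in your cells before scaling up.

1. Image STING, GM130 and LC3 at 0, 30, 60, 90 and 120 minutes after cGAMP alone. Locate the peak of Golgi-overlapping over total STING intensity that precedes LC3 puncta, likely around 30 minutes.
2. Withhold C53 from the buffer and recovery medium, then supply it from that peak until the two-hour harvest. This change matters most.
3. Verify Golgi entry and exit by confocal microscopy, and check that lyso-pHluorin puncta and lipidation are suppressed.
4. Collect cGAMP-only, C53-only, co-treated and delayed-C53 samples alongside untreated cells.

Prioritize proteins whose cGAMP-induced recruitment falls with delayed C53, remembering that the drug may have other effects. Proteins lost only with co-treatment may simply depend on trafficking.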